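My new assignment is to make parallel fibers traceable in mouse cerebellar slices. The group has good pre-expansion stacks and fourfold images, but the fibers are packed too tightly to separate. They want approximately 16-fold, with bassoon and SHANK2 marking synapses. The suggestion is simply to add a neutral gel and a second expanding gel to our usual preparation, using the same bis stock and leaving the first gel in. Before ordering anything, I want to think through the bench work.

The suggestion assumes that a solid gel has finished reacting. In fact, half-reacted bis leaves vinyl groups fixed to the mesh, beyond the reach of any wash. They can join the next polymerization, giving me connected networks where I wanted independent ones. That should limit how freely the chains move, and uneven swelling is just what closely packed fibers cannot afford.

The essential addition is a monomer-free radical bath, used twice. I'll make it from pure water, 0.2% ammonium persulfate and 0.2% TEMED, and apply it at 37 °C for 2.5 hours with mild shaking. Each use ends with two half-hour water washes, one at 37 °C and one at room temperature, so the incoming monomer doesn't set too soon.

I'll begin with acrylamide/acrylate at about 0.075% bis, followed by denaturation and roughly fourfold expansion in water. The first bath and washes go here. Then I'll apply the antibodies, re-expand, and embed everything in uncharged acrylamide, which stops the later ionic solution from roughly halving the sample's width. This new mesh also bears vinyl groups, so the second bath and washes come next, along with a check that both labels still shine. Only then will I infiltrate and polymerize the last swellable gel and put it in water.

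Landmarks measured at each stage will give me the two factors whose product is the final expansion: size retained at the last setting, and swelling thereafter. If the sample contracts in monomer, I'll improve stabilization. If it barely swells afterward, I'll consider bonding, acrylate quality and excess bis, testing the quench before weakening the gel.

The quench's separate contribution remains uncertain, so a neighboring slice will skip it. After registration to the starting stacks, I'll compare magnification, remaining deformation and fiber breaks. Dividing the bassoon–SHANK2 spacing by my measured factor should give about 150 nm.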